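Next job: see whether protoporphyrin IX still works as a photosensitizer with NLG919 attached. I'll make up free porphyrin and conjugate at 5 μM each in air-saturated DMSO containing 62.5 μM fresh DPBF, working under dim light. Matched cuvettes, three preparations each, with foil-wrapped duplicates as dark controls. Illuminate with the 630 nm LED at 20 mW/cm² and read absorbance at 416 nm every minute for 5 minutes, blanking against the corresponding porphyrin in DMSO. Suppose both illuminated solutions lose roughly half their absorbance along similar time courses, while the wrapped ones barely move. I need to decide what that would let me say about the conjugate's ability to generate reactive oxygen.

Let's follow the energy. The porphyrin absorbs at 630 nm and passes energy from its triplet to oxygen. Some of the resulting singlet oxygen is lost to DMSO, equally in both cuvettes, and some converts DPBF into a product that no longer absorbs at 416 nm. Half the DPBF is about 31 μM, against roughly a few hundred micromolar dissolved oxygen. We have exhausted neither, so a shared ceiling isn't forcing the curves together.

Could DPBF disappear without the sensitizer? It bleaches readily in blue light, and foil controls cannot test for direct bleaching by the lamp. But it has essentially no absorption at 630 nm, so a red LED is very unlikely to remove half in five minutes. The stable wrapped samples also exclude an appreciable dark reaction.

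Could we be watching the porphyrin fade instead? Its Soret band overlaps 416 nm, and an unilluminated blank would not correct for bleaching. In a 1 cm cell, we have roughly 1.4 absorbance units from DPBF and perhaps 0.5 from porphyrin. Even destroying all the porphyrin would struggle to explain a fall of 0.7, and only 6 J/cm² in its weak red band should bleach little of it.

We can therefore say that the conjugate still generates reactive oxygen on illumination, about as effectively as free protoporphyrin IX at the same concentration in DMSO. Singlet oxygen is the likeliest species, although DPBF is not entirely specific for it. Attaching NLG919 has caused no evident loss of photosensitizing activity under these conditions. To claim equal quantum yields we would need initial rates corrected for absorption of the LED light, and performance in water or liposomes, where porphyrins can aggregate, is a separate measurement.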